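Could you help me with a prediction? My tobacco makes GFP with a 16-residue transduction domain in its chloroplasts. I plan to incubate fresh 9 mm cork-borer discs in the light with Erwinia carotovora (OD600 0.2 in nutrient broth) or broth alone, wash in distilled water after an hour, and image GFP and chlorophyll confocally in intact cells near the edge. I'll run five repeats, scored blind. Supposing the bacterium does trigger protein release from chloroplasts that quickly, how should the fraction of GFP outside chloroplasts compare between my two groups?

Let's follow a cell just inside the cut edge. Its neighbours are crushed, and within minutes it experiences calcium signals and a burst of reactive oxygen. It then spends an hour in illuminated broth. Could that alone release GFP, perhaps helped by the transduction domain? We might get some background, but both groups share the wound, broth and construct. To hide the bacterial effect, these would have to drive release nearly to completion, which is unlikely in an intact cell within an hour.

With Erwinia present, our cell also meets bacterial elicitors and wall-degrading enzymes, since the cut gives ready access. Could it simply die and spill its GFP? Extensive maceration generally takes several hours, and we are selecting intact cells.

Next comes the wash. The wall protects our cell from bursting in distilled water. Released GFP is stable and, having no transit peptide, has no efficient route back into chloroplasts, so it should still be there when we image.

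We should therefore find a higher fraction of GFP outside chloroplasts with Erwinia, seen as green cytoplasm around the vacuole and between the red chloroplasts. In broth alone, GFP should mostly coincide with chlorophyll, with a small background from wounding and stromules.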